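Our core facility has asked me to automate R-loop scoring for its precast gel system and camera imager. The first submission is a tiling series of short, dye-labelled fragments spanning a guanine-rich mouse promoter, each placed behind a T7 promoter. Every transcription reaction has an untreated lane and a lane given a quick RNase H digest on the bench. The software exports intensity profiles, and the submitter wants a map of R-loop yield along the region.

A quick script subtracting paired profiles could draw valleys where the map should have peaks. Tiles whose displaced strands make stable G-quadruplexes can retain R-loops through gentle digestion, especially if the loops are short. Each would lose the surviving band's share of its lane, so rescaling the map would not help.

My script must score untreated profiles as 100 × (faster R-loop area + slower R-loop area) / total DNA area. It should list both areas and the transcription time too.

To set the integration windows, I need the following bench work.

First, I will request untranscribed DNA, normal reactions and two GTP replacements. Using 1 mM ITP with 4 mM GMP should erase both peaks. Using 7-deaza-GTP with GMP should erase only the slower, whose quadruplex includes RNA.

Second, I need a quadruplex-only reference, made by taking DNA down from 95 °C at 1 °C per minute in 100 mM KCl with 40% PEG-200. It belongs just behind duplex, and transcribing it should chiefly give the faster peak. I will flag and omit peaks at the reference position or persisting with ITP. Contradictory cases need a labelled-RNA test.

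Third, digests must be uniform: 20 µL stopped with about 1 µM competitor promoter DNA, then 2.5 U RNase H for five minutes at 25 °C. The faster peak's lane share afterwards, divided by its share beforehand, becomes a separate resistance score.

Fourth, samples need about 10 mM EDTA and 0.08% SDS to release polymerase, with no heating. The cassettes should be 10% native polyacrylamide, run at 4 °C for around an hour, and the imager must excite the DNA dye itself.

Natural loops may behave differently from thymine loops, and laboratories already differ over resistance. I will have representative tiles digested for increasing times at 25 °C and 37 °C and run beside the reference before releasing the map.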